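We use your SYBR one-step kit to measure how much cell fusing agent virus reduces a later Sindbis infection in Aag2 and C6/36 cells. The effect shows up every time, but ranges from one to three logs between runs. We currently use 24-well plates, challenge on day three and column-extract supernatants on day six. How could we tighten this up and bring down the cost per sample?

My best bet is that CFAV establishment varies between runs. Use single-use aliquots of titred stocks, fix seeding density and passage range, and measure CFAV in a spare well at challenge. Aag2 cells commonly carry CFAV already, so test your mocks.

CFAV can also damage C6/36 cells, which lack functional RNAi, and this may inflate the reduction in some runs. Compare CFAV-only wells with mocks by microscopy and MTT on days three and six. If viability drops sharply, favour Aag2 or persistently infected cultures.

Harvesting 72 hours after challenge may also let controls plateau while suppressed wells catch up. Compare 24, 48 and 72 hours once, and check your old Cq values to see which arm varies. Wash off the inoculum, since leftover RNA caps the apparent reduction.

To save money, replace columns with supernatant heated at 95 °C for five minutes and diluted 1:10, using 2 µl in 10 µl reactions. Validate against a dozen extracted samples, falling back on magnetic beads if sensitivity suffers. Include an RNA standard on every plate.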